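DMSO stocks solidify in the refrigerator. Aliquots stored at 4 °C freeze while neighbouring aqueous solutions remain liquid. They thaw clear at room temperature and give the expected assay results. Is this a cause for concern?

No, this is normal. Pure DMSO freezes at about 18.5 °C, so it solidifies in the refrigerator while aqueous solutions stay liquid. Stocks that thaw clear and perform as expected are fine to keep using.

Let each aliquot reach room temperature before opening, since DMSO readily absorbs moisture, and mix it once fully thawed, because freezing can leave the compound unevenly distributed. For storage over many months, small, tightly capped aliquots at −20 °C are the usual choice.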